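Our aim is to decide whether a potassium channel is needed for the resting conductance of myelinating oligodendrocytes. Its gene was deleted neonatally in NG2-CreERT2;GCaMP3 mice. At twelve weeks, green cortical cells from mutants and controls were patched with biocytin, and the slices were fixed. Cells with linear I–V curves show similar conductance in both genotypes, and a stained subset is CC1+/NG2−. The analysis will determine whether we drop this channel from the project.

The usual analysis would pool linear cells as mature and declare the channel dispensable, but that pool may contain almost no myelinating cells. Differentiating cells share the profile, and the decline of GCaMP3 fluorescence with maturation favors their selection at any age.

We will therefore establish stage before comparing genotypes. Stored slices will be stained for myelin basic protein (MBP), with 1% Triton and four nights in primary antibody, then imaged at roughly 0.3 µm steps. Fills continuous with MBP+ sheaths will count as myelinating. Ramified, MBP-negative fills will count as premyelinating, provided adjacent myelin stains at equal depth. Unresolved cells will be reported as fluorescence-selected, differentiating and putatively premyelinating.

Conductance will be compared within each stage. If myelinating cells are scarce, the channel will stay in the project until we have recorded them using a reporter verified to remain bright. Since the dimming has not been quantified, we will also compare patched stages with those in anti-GFP-amplified sections from each genotype.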